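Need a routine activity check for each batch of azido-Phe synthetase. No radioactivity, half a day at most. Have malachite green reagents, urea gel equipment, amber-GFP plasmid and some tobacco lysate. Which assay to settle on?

Settle on amber-GFP in lysate, since it tests the whole job, but score the gain over a no-synthetase control. With azido-Phe and the E. coli Tyr amber tRNA, tobacco BY-2 lysate can glow without added enzyme, probably through host synthetases, so a dead batch could otherwise pass.

1. Set up duplicates with 1 mM azido-Phe, your usual suppressor tRNA concentration, and roughly 0.1, 0.5 and 2 µM synthetase.
2. Run a known good batch alongside, plus separate controls without synthetase and without azido-Phe.
3. Read after about four hours at 25 °C, checking on the first run that this gives ample signal. If the good batch barely beats the no-synthetase control, lower azido-Phe or tRNA.
4. Compare batches at a concentration below saturation, because excess enzyme hides a weak prep. About 70% of the reference batch's gain is a reasonable pass mark.

Malachite green is a useful fallback if no clear gap opens, but can report amino acid activation without tRNA charging, and charging gels need fussy acidic conditions.

Freeze single-use aliquots of reference enzyme, tRNA and one lysate lot to keep results comparable.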